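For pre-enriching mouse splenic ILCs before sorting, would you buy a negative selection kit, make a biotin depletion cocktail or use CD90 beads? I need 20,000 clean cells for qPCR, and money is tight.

I'd make the biotin depletion cocktail, provided you already own a magnet and some of the antibodies. It's cheapest per spleen, and the sorter will supply the purity.

Use biotinylated CD3, CD5, CD19, Gr-1 and Ter119, starting at roughly 1 to 2 µg/ml each with cells at 100 million per ml. Stain for 20 minutes on ice, wash, then add streptavidin beads as directed and titrate down in a pilot. Leave out NK1.1 and NKp46 if you want ILC1s or NKp46+ ILC3s. Include fluorescent streptavidin in the sort's dump channel to catch stragglers. Don't economise on CD5 unless the mice are Rag-deficient: it catches T cells with little surface CD3, which can otherwise dominate a splenic ILC gate, especially with Rorc fate mapping. Exclude CD5+ cells at the sort whichever enrichment you choose, ideally in their own channel.

A kit is better for a one-off experiment or if you'd have to buy every antibody, but check which subsets it removes. CD90 beads are a poor choice in normal mice because they mostly collect T cells, though they work well in Rag-deficient spleens.

Yield is your main constraint. Expect perhaps a few thousand sorted helper ILCs per spleen, and fewer of any one subset, so budget five to ten spleens and pilot with two. Count ILCs before and after depletion to check losses, sort directly into lysis buffer and check purity on a small separate collection. Trac should be far lower than in sorted T cells. For a few reasonably expressed genes, 2,000 to 5,000 cells often suffice, which would save more than any bead choice.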